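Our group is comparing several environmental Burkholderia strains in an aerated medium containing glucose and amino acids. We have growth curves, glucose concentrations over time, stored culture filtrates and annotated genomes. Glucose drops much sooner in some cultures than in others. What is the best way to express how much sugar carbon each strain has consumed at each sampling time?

Such curves arise both when cells take glucose up and when they oxidize it to gluconate, which can sit in the medium until glucose runs low. Glucose can therefore nearly vanish with most of its carbon unconsumed, even in strains lacking an annotated glucose dehydrogenase.

Measure glucose, gluconate and any 2-ketogluconate in the filtrates and starting medium. Total them in mM, subtract each total from the starting total, and multiply by six to obtain mmol/L of sugar carbon consumed. Do this for every culture, because accumulation differs even between colony variants.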